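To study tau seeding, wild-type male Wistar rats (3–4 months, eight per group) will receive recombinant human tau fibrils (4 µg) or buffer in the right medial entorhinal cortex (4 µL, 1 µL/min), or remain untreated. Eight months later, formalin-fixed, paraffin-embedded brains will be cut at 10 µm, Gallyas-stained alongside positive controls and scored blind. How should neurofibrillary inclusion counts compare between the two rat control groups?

The detail that stands out is the injection itself. Delivering 4 µL at 1 µL/min is fairly large and fast for a structure as small as the rat medial entorhinal cortex, so the buffer group will have a needle track and some local tissue damage that the untreated group lacks. Brain injury can increase tau phosphorylation, which raises the question of whether surgery alone could produce inclusions.

For that to affect the counts, a single small injury would have to drive normal rat tau into filaments that were still present eight months later. This is very unlikely. Phosphorylation after such an injury is largely transient, and Gallyas staining detects aggregated, filamentous tau, so soluble phosphorylated tau would not register. Buffer supplies no seed, and these rats neither overexpress tau nor carry an aggregation-promoting mutation. They will also be only 11 to 12 months old at collection, and wild-type rats do not ordinarily develop neurofibrillary tangles even in old age.

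What may remain in the injected animals is a narrow glial scar, perhaps with some iron-containing macrophages or stray silver deposit. These lie along the track and look different from a neuron containing a fibrillar inclusion, so a scorer using normal morphological criteria would not count them. The positive controls will show that the stain worked, making blank sections interpretable.

The buffer and untreated groups should therefore both have zero or essentially zero neurofibrillary inclusions, with no meaningful difference between them, either at the injection site or in connected regions such as the hippocampus. Together they provide a clean baseline, against which a clear excess in the fibril group can be attributed to the injected tau preparation.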